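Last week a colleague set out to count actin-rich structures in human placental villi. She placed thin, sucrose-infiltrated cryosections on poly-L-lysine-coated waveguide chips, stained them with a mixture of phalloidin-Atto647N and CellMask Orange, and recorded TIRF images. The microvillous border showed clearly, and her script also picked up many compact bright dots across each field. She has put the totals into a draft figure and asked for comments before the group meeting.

Dots like these arise when phalloidin and CellMask are used together, leaving actin label on the waveguide where excitation is strongest. She should exclude them as probable co-staining artifacts, although the microvillous border remains interpretable. Changing to Atto565 would leave the pairing intact. Instead, she should stain adjacent sections on separate chips, one per dye, and recount on the phalloidin section. The evidence is only qualitative, so she should confirm that the dots disappear under unchanged settings. Bleaching the membrane section through the waveguide before recording will reduce background from chip-bound CellMask.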